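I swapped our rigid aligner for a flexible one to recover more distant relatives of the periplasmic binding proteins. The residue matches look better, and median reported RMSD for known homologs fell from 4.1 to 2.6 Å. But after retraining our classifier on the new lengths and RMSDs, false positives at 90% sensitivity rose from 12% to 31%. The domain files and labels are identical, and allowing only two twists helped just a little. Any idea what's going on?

Most likely you're now classifying on RMSD measured after bending, which flatters decoys too. Each twist lets another piece fit independently, and periplasmic binding proteins have two alpha/beta lobes that resemble parts of many other proteins. Even one or two twists can give a Rossmann-like decoy a long, low-RMSD alignment, so limiting or penalizing twists doesn't remove the problem.

The quickest check is to plot RMSD against aligned length for both classes under each aligner. If the decoys have moved into the homolog cloud, that's your answer. Then inspect about 20 of the new false positives, noting their folds and where the twists fall.

I'd try these changes in order:

- Keep the improved residue matches, but recalculate RMSD from one rigid (Kabsch) superposition of their original, unbent C-alpha coordinates. Turn off outlier rejection, since poorly fitting matches help expose decoys. Retrain on this RMSD and aligned length.
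- A rigid fit can penalize true open and closed pairs, so inspect the homologs you lose and consider scoring their lobes separately. Contact-map agreement or an lDDT-style score on the original structures also tolerates hinge opening while penalizing wrong packing.
- Test adding your old rigid scores, twist count, coverage of both proteins and the aligner's own score or P-value, which in FATCAT accounts for twists.
- Flag implausible motion. Real relatives mostly bend between the lobes, whereas spurious fits often break within a lobe, use tiny blocks or create clashes.

If the decoys haven't moved, check that you are parsing the intended fields, since programs can report initial, per-block and final RMSDs, and lengths with or without gaps. If the new false positives are mostly LacI-family regulators, LysR substrate-binding domains or glutamate receptor domains, check your labels, because those are real relatives that the rigid aligner may have missed.

Compare versions at 90% sensitivity with whole families held out, so that close relatives don't leak between training and testing. If nothing beats 12%, classify with the rigid aligner and use the flexible one to refine accepted hits. Searching with both open and closed templates, or with each lobe separately, should recover some of the relatives you were missing.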